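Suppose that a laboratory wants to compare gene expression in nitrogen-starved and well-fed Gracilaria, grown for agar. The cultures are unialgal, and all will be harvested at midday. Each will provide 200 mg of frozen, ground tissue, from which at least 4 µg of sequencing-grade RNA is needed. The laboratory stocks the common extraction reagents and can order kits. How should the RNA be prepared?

Stray RNA from algal epiphytes often troubles seaweed work, but unialgal cultures exclude it. The real decision is how much purification a gelatinous sample needs. Elaborate procedures remove stubborn contaminants at a cost in time and recovery. When those contaminants are scarce, the cost remains, and rapid inactivation of degrading enzymes probably counts for more.

Gracilaria's agar makes CTAB with lithium chloride look prudent. Yet that method's advantage belongs mainly to brown seaweeds, whose phenolics and alginate probably defeat columns. Here it would be expected to give only a couple of micrograms at best, and the cultures might be wrongly judged too small. A specialist kit for polysaccharide-rich plants may give less still.

For agar-producing reds, the starting choice is quick guanidine lysis and a silica column, which recover roughly four or more times as much as CTAB, usually with better integrity. Vortex the frozen powder for one minute in 0.5 mL of 8 M guanidine hydrochloride, 20 mM MES and 20 mM EDTA. Centrifuge for five minutes at 15,000 g, then load the supernatant mixed with an equal volume of absolute ethanol. Using one-minute spins at 8,000 g, bind the RNA, wash once with 400 µL of 3 M sodium acetate, and wash twice with 500 µL of 70% ethanol. Spin dry at 13,000 g for five minutes, elute in 20 µL of water, and treat with DNase. Since evidence is limited, pilot this in triplicate first.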